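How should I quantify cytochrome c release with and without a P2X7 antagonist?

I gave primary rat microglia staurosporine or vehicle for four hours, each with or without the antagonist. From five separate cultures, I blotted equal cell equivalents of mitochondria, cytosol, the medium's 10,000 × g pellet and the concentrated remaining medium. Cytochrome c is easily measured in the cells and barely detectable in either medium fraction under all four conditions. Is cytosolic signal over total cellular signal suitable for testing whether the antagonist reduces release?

Yes, that ratio suits your data. Calculate C/(C + M) for each sample, using the background-corrected cytosolic and mitochondrial bands from unsaturated exposures. You loaded equal cell equivalents, so the two signals can be added directly if they come from the same blot.

The ratio becomes unreliable when a meaningful amount of released cytochrome c leaves the cells. Microglia given long amyloid β treatments appear to export it in microvesicles, and P2X7 seems to affect how much is loaded. Blocking the receptor could then keep more in the cytosol and conceal real protection. In that situation, you would compare mitochondrial loss against matched controls.

Your medium lanes answer that concern. The 10,000 × g pellet is where microvesicles would collect, and both it and the remaining liquid are essentially empty in every condition.

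Go ahead and subtract the matching vehicle ratio from each staurosporine ratio. Compare that increase with and without the antagonist, paired by culture, and give the mean difference with a confidence interval across the five cultures.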